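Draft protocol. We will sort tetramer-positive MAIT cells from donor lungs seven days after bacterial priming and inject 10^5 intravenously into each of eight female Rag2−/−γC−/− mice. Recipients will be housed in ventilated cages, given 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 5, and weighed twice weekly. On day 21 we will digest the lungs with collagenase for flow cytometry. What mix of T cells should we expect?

Comments. Part of the graft carries the targets of a depleting treatment, but dosing ends early and the population then expands before anyone looks at it. In that arrangement, knowing which cells an antibody can bind does not reliably tell you which will be missing weeks later.

Here the targeted cells include CD4+ and CD8+ MAIT cells, and sixteen days separate the last dose from harvest. Predicting from markers alone, you would expect a mostly double-negative graft, and might discard a good cohort in the belief that the injections had failed.

Expect instead that conventional T cells will be undetectable, that MAIT frequency will change only slightly, and that CD4+, CD8+ and double-negative MAIT cells will persist in roughly wild-type proportions. Why they persist is unknown, and modest shifts remain possible. Keep the regimen and add these steps:

1. Record the subset split of the sorted cells.
2. Give both doses intraperitoneally, and stop after day 5.
3. Include untreated recipients, to confirm that treatment removes tetramer-negative T cells.
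4. Count all three MAIT subsets, comparing their proportions with the input and the untreated group.
5. If CD4 or CD8 staining is missing, exclude masking by residual antibody before recording a loss.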